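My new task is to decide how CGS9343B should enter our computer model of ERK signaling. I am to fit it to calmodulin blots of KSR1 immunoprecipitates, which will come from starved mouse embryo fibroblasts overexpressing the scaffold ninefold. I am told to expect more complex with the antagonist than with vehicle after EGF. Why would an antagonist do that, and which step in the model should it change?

The surplus arises because vehicle cells lose the complex within about a minute of EGF, while treated cells keep it. Resting binding is unchanged. Fitting stimulated lanes alone could lead me to raise the binding affinity, and so wrongly predict extra complex at rest.

The likely reason is that antagonizing calmodulin blocks its release, although a partial upstream block or an off-target effect could look the same. Retained calmodulin may hold KSR1 in the cytosol. What I can rely on is that the extra complex accompanies less signaling, with whole-cell phosphorylated ERK roughly halved at five minutes.

I will request vehicle and 40 μM drug throughout the 16-hour starvation, each with and without 10 minutes of 100 ng/ml EGF, lysed and washed in 1 mM calcium. I also want phosphorylated receptor blots, since a fall would point upstream. Using calmodulin per precipitated KSR1, with resting vehicle at 1, I will fit each treatment's stimulated-minus-resting change, expecting about −1 and 0 respectively.

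I will model the drug as suppressing EGF-driven loss and mark its action at the release step as an assumption.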